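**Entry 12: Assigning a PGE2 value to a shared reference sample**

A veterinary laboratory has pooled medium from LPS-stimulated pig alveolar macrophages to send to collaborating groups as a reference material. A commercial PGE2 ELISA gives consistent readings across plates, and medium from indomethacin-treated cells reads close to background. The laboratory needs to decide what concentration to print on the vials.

**Possible problem.** A repeatable value can still be too high. Activated macrophages release PGD2, thromboxane and related lipids, and antibody recognition of these is the likely, though unproven, reason that PGE2 ELISAs can overestimate. Indomethacin suppresses all of them, so that control shows only cyclooxygenase dependence. Linear dilution and good spike recovery cannot exclude the bias either.

**Remedy.** Assign the value by liquid chromatography with tandem mass spectrometry (LC-MS/MS), using a deuterated internal standard.

1. Snap-freeze cell-free medium at collection, reserving matching aliquots for ELISA.
2. Before extracting, add an accurately known amount of PGE2-d4, about 2–3 ng per 1 mL, to account for losses.
3. Perform three extractions, using acidified isopropanol with hexane, then hexane, then chloroform with methanol.
4. Combine and dry the organic phases. Take up the residue in 100 µL methanol.
5. Use authentic standards to establish that your C18 column resolves PGE2 from PGD2. They share a transition, so overlap would inflate this result too.
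6. In negative mode, record m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4.
7. Reject peaks with a signal-to-noise ratio below five or fewer than seven points across them.
8. Read nanograms from a concurrent standard curve of PGE2/PGE2-d4 area ratios. Divide by the starting sample volume and print that concentration. Each ng/mL equals 2.84 nM.

**Verification.** Process medium blanks and known PGE2 spikes alongside the samples. Findings differ among laboratories, and pig cells may show no gap, so calculate ELISA divided by LC-MS/MS for your matching aliquots. Values close to one support the kit for this material. A different cell type or stimulus needs its own comparison.

**If no instrument is available.** Label the vials "immunoreactive prostaglandins" and describe the number as a probable upper estimate of PGE2. The kit can still track rises and falls in overall output, although it may mislead when a treatment redirects synthesis between prostaglandins.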